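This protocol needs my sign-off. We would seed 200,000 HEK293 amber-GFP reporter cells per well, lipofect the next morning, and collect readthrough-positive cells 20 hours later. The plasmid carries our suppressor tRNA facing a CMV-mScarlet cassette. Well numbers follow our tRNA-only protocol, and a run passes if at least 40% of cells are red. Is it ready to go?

The pass criterion lets one gene vouch for another on the same molecule. That assumes they work independently, yet an active transcription unit can depress its neighbour while performing well itself.

With a strong Pol II cassette beside a Pol III tRNA gene, readthrough-positive cells can drop severalfold, to below 2%, with the marker nearly unaffected. We could pass the run and collect far too little. Reversing the cassette is unlikely to help, as tandem and convergent layouts both suffer.

I won't sign yet. I'll put mScarlet on a separate plasmid and check the tRNA backbone for Pol II resistance genes. Then I'll pilot that mixture against the combined and tRNA-only plasmids at equal copy numbers, scoring green cells among all live cells at 12 and 20 hours. The endpoint percentage will set the well count. Until then, any run with the combined plasmid gets ten times the cells.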